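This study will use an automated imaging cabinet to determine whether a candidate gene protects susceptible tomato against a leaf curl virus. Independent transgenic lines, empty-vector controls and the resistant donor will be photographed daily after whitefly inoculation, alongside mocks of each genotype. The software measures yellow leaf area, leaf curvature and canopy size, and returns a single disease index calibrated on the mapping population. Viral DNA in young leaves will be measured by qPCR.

Requiring a donor-like index would be conventional, but one unchanged symptom can keep that index high even when a gene lowers virus tenfold. We will therefore analyse yellowing, curvature and size separately, each relative to the same line's mocks. Each trait will be compared with empty-vector controls on prespecified days by Mann–Whitney test, corrected for multiplicity, and checked against fold reduction in virus (control load divided by line load). Resistance will mean reproducibly less virus and at least one reduced symptom in independent lines. Persistent symptoms will be reported as incomplete protection.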